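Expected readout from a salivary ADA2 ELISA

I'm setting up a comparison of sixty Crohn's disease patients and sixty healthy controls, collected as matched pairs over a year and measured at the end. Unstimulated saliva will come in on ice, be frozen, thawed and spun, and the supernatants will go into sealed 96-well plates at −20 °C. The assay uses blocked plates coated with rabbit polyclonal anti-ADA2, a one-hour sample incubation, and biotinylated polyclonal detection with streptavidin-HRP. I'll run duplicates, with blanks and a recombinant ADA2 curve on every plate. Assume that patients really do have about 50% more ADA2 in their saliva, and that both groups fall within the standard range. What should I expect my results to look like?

A sandwich ELISA captures ADA2 with one antibody and detects it with another, so the signal follows the amount of recognizable protein and does not require enzyme activity. Polyclonal antibodies see several epitopes, which makes the assay fairly tolerant of minor damage.

Up to a year at −20 °C could cost the oldest samples some signal. To distort the comparison, though, that loss would have to differ between patients and controls. Each pair is collected together and shares its storage time and thaw history, so any proportional loss cancels in the ratio and at most adds some scatter between pairs.

You should therefore see patient concentrations averaging about 1.5 times those of controls after interpolation from the curve. Duplicates should agree closely, while individuals will vary widely and the groups will overlap, as is usual with saliva. Sixty pairs should usually be enough to detect a difference of that size. Keep each pair on one plate, compare log concentrations with a paired test, and report the geometric mean ratio with its confidence interval.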